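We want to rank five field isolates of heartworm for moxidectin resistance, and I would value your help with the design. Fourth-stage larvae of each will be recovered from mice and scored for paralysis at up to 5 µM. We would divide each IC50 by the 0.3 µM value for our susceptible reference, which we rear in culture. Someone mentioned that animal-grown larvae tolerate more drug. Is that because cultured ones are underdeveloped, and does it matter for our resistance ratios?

Dividing by the cultured reference is the natural move, but it would make even susceptible isolates look resistant. Mouse rearing alone brings an IC50 over a hundredfold higher. Underdevelopment in culture may well be responsible, though hosts might also favour robust larvae. Rear your reference in mice too. Give a few age-matched larvae from each source and isolate six days in vehicle and 0.3, 3, 30 and 100 µM, where soluble. Centre each series on its host-reared midpoint, reporting a lower bound if none appears, and calculate ratios only against the mouse-reared reference.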